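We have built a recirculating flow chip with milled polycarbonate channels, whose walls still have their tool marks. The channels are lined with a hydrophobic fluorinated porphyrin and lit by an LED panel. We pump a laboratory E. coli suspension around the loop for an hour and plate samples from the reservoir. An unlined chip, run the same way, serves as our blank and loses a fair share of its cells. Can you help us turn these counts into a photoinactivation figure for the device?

Your blank exposes cells to a wall that the working chip no longer has. Rough polymer can retain bacteria, while a fluorinated lining may retain almost none. In that case, blank subtraction would make your device look weaker than it is.

Give each chip its own baseline by also running it with the LEDs off. Use at least three runs per condition, keeping the milling, tubing, flow rate, aeration, temperature and timing alike.

Express every run as log10(starting count / final count). Subtract dark from lit for the lined chip, then do the same for the unlined chip. The first difference minus the second estimates photoinactivation, provided the losses are independent. Tubing losses cancel within each pair.

If the lined chip loses almost nothing unlit, and light makes no difference to the unlined chip, report essentially the full lined-chip reduction.

Low adhesion is supported by only one strain and coating, so yours may differ. If dark retention is appreciable, or you need to exclude light-induced sticking, recover the wall-bound cells and compare total survivors.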